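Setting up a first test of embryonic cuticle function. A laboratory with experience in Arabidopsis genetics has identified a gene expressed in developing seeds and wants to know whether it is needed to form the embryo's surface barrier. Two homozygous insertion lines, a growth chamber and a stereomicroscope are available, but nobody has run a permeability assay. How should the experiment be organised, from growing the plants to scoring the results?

Stain dissected embryos with toluidine blue. Dark-grown seedlings are easier but only supporting evidence, since they can leak even when the embryo's barrier was sound.

1. Confirm both genotypes and transcript loss. Grow both lines alongside their wild type and a leaky control such as gso1 gso2, tagging flowers as they open.
2. Use embryos that fill the seed but have not dried, matching genotypes by stage. Wild type only begins excluding dye around mid torpedo, so find the right age with a wild-type series.
3. Dissect about 50 per genotype into mesh baskets, discarding injured ones, as forceps wounds stain.
4. Dip for one minute in 0.05% toluidine blue and 0.4% Tween 20, then rinse five times in water. Pilot this on the controls. If wild type stains, check stage and handling.
5. Photograph promptly beside undyed controls and score blind, from 0 (clear) to 3 (solid blue). Record the fraction stained, with malformed embryos counted separately.
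6. Repeat with three independent batches, treating batches as replicates.

For seedlings, harvest parents individually and store seed dry for at least two weeks. Sterilise and sow about 50 per genotype on each of three half-strength MS plates. Stratify for three days at 4°C, give six hours of light, then wrap in foil for four days at 21°C. Stain as above, rinse gently and score cotyledons, as roots and seed coats normally stain. For subtle differences, extract equal numbers of shoots in 80% ethanol and read absorbance near 630 nm.

Embryo staining in both alleles is good evidence, which complementation would confirm. Leakage only in seedlings suggests a later failure. If your gene is expressed in the seed coat, add reciprocal crosses to test for maternal effects.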